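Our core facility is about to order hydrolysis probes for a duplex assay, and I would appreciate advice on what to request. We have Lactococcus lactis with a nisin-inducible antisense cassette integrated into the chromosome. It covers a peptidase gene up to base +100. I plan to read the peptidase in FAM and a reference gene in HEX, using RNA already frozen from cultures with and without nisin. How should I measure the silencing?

Put the two FAM assay primers on opposite sides of +100. Request a forward primer around +10 to +30, a reverse around +160 to +200, and a probe between them, beyond +100. Only message that is continuous through most of the binding site will register.

A probe does not rescue a badly located amplicon. Within the covered region, it also detects product from the antisense. Farther downstream, it may detect RNA that survives cleavage, making successful silencing look like failure. That survival is not well established across species, and reports disagree, so order a separate assay at +250 to +370 and compare them in your strain.

Use DNase and random priming, with a control lacking reverse transcriptase. After checking duplex efficiencies, take FAM Ct minus HEX Ct in each condition. The induced value minus the uninduced value is ΔΔCt, and 2^(−ΔΔCt) is the fraction left. Keep each assay's result separate.

Finally, confirm that cassette DNA alone does not amplify and that nisin has no effect on the signal in cells lacking the insert.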